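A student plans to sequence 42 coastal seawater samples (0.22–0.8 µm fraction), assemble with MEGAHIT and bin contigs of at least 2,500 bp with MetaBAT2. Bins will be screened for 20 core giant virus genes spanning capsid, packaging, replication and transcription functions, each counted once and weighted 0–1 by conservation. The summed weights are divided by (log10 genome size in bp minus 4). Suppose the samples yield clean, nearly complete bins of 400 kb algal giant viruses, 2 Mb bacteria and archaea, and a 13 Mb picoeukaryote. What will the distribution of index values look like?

The index rewards having many different core genes and penalizes genome size. The divisor is about 1.6 for a 400 kb virus, 2.3 for a 2 Mb prokaryote and 3.1 for the picoeukaryote.

Cells do carry homologues of some markers, including RNA polymerase subunits, DNA polymerases and helicases. To rival a virus, however, a prokaryote would need about 1.4 times its summed weight, and the picoeukaryote nearly twice. Clean cellular bins generally lack the capsid, packaging and virus-specific transcription genes, and extra copies of shared genes add nothing, so they will fall well short.

For a rough illustration, assume an average weight of 0.6. A virus with 15–18 markers scores about 6–7, a prokaryote with 2–5 scores about 0.5–1.3, and a picoeukaryote with 7–10 scores about 1.4–1.9.

The distribution will therefore have two well-separated groups. Cellular bins will cluster at low values, with the picoeukaryote probably near their upper edge, and the giant viruses will score several times higher.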